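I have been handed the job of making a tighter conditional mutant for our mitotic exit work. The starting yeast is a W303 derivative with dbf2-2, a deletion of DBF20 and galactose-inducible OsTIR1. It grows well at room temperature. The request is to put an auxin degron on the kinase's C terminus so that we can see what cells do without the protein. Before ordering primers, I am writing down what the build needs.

What keeps these cells alive? With Dbf20 gone, they rely on one already damaged kinase. I cannot assume that a degron is harmless until induced, and here it is lethal with no auxin or galactose present. My instinct is to drop from three miniAID repeats to one, but that is lethal too.

So I must lower the need for the kinase before touching it. Dbf2 helps free Cdc14 from the nucleolus, and dominant CDC14-TAB6-1 loosens that tether. I will cross it in and sequence it first. Only then will I add 3×miniAID-kanMX, select on G418 at 25°C and check that recombination kept the temperature-sensitive mutations.

Will the switch still work? It should, because the rescue is partial. At 30°C, I expect growth on YPD and on 2% raffinose with 1% galactose, but none when the latter also contains 0.1–0.25 mM auxin. The untagged parent should grow on all three.

I still need a western time course to judge depletion. Every control gets the bypass, and I will not assume a uniform arrest.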